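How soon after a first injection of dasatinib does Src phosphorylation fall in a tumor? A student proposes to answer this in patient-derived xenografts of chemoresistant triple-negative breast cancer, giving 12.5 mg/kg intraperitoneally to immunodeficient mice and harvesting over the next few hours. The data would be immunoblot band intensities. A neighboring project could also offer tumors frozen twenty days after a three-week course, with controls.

Begin with what a band measures. The phospho-Y419 signal is P = aLSf, where L is the amount loaded, S is Src abundance, f is the phosphorylated fraction and a is a detection constant. The total Src signal is T = bLS, with its own constant b. Thus P/T = (a/b)f, and dividing by vehicle samples on the same blot removes the constants:

R(t) = treated P/T at time t / mean vehicle P/T.

One to three weeks after a three-week course, these models still have reduced target phosphorylation, which makes such tumors worth profiling when the question is which proteins are affected. The student's question, however, concerns how fast R first departs from 1. A fall taking minutes and a fall taking days could end at the same late value, so the neighbor's tumors cannot distinguish them. Only samples spanning the initial decline can.

The proposal should therefore go ahead. Freeze treated and vehicle tumors at, say, 15, 30, 60, 120 and 240 minutes, plot R(t), and report when it gets halfway from 1 to its lowest value.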